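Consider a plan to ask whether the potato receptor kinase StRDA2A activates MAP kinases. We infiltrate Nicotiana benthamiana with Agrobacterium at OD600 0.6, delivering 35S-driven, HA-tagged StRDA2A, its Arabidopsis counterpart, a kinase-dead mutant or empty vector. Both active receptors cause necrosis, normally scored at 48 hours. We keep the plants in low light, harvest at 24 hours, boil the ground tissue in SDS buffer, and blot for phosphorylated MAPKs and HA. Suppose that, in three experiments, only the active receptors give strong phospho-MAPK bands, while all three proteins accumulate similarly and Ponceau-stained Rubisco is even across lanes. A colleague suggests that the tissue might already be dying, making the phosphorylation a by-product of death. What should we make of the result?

My colleague's suggestion deserves some thought, because the constructs that give phospho-MAPK are exactly those that later kill the tissue, and damaged cells can activate MAPKs. The kinase-dead control cannot separate the two explanations, since it removes both signalling and death. So I ask how much damage would be needed, and whether it is likely at this harvest.

To generate strong bands in a whole-tissue extract, I would expect injury to have to be fairly widespread. Yet Agrobacterium-delivered proteins generally take much of the first day to accumulate, so at 24 hours the receptors have been present only briefly. The harvest is a full day before necrosis is normally scored, and low light tends to slow this kind of death. Collapsing tissue also tends to lose Rubisco and recoverable tagged protein, whereas here Rubisco is even and the active receptors accumulate as well as the dead one. Those measures would miss the earliest commitment to death, but they argue against substantial breakdown. Moreover, sustained activation of SIPK and WIPK is an established upstream driver of such death in Nicotiana, so phosphorylation followed by necrosis is the order I would expect from signalling.

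I also wonder whether Agrobacterium or handling could have produced the bands. Both can activate MAPKs, but the empty-vector and kinase-dead samples experienced the same treatment and lack strong signals, and boiling in SDS quickly stops changes in the extract.

I would take the result as good evidence that StRDA2A, like its Arabidopsis counterpart, activates MAPKs in a manner requiring its kinase activity when overexpressed in N. benthamiana. A by-product of death is an unlikely explanation. The blot does not show that the receptor phosphorylates MAPKs directly, or that they cause the necrosis. Measuring ion leakage at 24 hours could document tissue integrity, but the conclusion need not wait for it.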